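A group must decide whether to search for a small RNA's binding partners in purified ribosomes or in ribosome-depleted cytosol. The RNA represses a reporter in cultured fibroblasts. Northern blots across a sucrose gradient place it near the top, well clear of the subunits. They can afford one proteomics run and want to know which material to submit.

First repeat the gradient after fixing cells in about 2% formaldehyde for 10 minutes at room temperature, then sonicating, which fixed polysomes withstand.

To see why, write: observed ribosomal share ≈ true share × proportion of complexes surviving handling. With poor survival, even abundant binding reads as zero, sending proteomics to the wrong material. Cross-linking raises survival, but customary mild doses can leave it low. Since survival varies between RNAs, increase the dose until the observed share plateaus, stopping before lysis fails and tolerating broader peaks. Choose your material from that gradient.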